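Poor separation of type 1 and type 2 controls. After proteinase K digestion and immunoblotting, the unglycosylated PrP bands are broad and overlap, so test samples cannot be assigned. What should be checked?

Check loading and exposure first, since too much signal easily hides the 2 kDa gap. Run twofold dilutions of both controls side by side and take short exposures.

If light bands still overlap, use a longer 15% or 16% gel with fresh buffer, running it cool until the 15 kDa marker nears the bottom. A fuzzy ladder also points to the gel or transfer.

If the ladder is sharp but PrP remains broad, suspect incomplete digestion. Try fresh proteinase K at 100 µg/ml for an hour at 37°C, and check the buffer, since digestion at pH 6.9 needs more enzyme than at pH 8.

Failing that, deglycosylate with PNGase F or probe with the type 1 selective antibody 12B2. Assign samples only once the controls separate on the same gel.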